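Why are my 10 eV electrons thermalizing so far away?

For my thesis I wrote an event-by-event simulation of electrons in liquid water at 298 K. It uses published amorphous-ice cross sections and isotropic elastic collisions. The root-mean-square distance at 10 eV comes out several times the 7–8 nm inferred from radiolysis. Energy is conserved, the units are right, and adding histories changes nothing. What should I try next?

Best answer: Most people would multiply the elastic cross section until the 10 eV point fits. Ice values do scatter too weakly for the liquid, but the deficit depends on energy, so you would fix that point and still miss at lower and higher energies.

Replace them with liquid-microjet-derived mean free paths, using σ_el = 1/(nλ_el), where n = 33.4 nm⁻³. Bring in the companion angular distributions too, because treating this total as isotropic would overstate momentum transfer roughly 3–10 times. At each energy, build and invert the cumulative distribution of (dσ/dΩ)sin θ, and keep the azimuth uniform.

Then recheck the radiolysis distance, add photoinjection distances below 2.5 eV, and use continuous-slowing-down ranges as a rough test above a few hundred eV. Outcomes vary among groups, so let those checks decide whether it works for you.

If 5–15 eV still runs long, leave the elastic data alone and try ending tracks through anion capture. Gas-phase dissociative attachment divided by about seven, plus autodetachment, is a fitted first guess. Show results with and without it.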